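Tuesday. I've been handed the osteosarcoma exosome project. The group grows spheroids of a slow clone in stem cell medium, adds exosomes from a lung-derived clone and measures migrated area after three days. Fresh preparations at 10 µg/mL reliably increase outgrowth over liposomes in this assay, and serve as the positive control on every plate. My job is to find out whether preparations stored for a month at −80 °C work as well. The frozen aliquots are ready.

Would I be able to see activity? Recipients' own vesicles and rich medium can hide it, and then I'd want GW4869 suppression with add-back. But fresh exosomes already increase outgrowth in these very cells and this medium, so there is room to respond. Plain addition will do.

I'll run liposomes, fresh exosomes and stored exosomes together, matching the exosome doses, and divide final area by starting area. Across independent preparations, I'll estimate stored minus fresh with a confidence interval. If only fresh material works, I'll read that as activity lost during storage.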